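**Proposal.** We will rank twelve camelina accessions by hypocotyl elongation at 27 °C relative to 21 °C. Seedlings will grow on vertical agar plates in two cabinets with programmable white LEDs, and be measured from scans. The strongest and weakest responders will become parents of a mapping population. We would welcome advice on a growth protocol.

**Review.** The ranking treats responsiveness as a fixed property of each accession, although the organ being measured answers to several signals at once. In such systems, sensitivity to one signal can change with the level of another, and with developmental history. Genotypes may even trade places.

Hypocotyls respond to light as well as temperature, so an arbitrary lamp setting could flatten your differences, or lead you to choose parents that differ mainly in light perception. For camelina this is a suspicion, drawn from its relative Arabidopsis.

There, intensity, schedule and day length must be chosen together. Without long nights, seedlings warmed from germination respond strongly at about 10 μmol m⁻² s⁻¹ and barely at 100, yet respond very strongly at 100 after four cool days. Mutants lacking the blue-light receptor CRY1 exceed wild type's percent response in the weak regime and trail it in both strong ones, a reversal that is unexplained and thinly documented. Short days can permit a strong response even in bright light.

Please pilot three accessions at 10, 40 and 100, in long and short days. Compare four days at the assigned temperature with four cool days followed by four at the assigned temperature. Use at least 30 seedlings per group and three biological replicates, reporting lengths alongside percentages. Adopt a combination with a large response, and check whether the order holds in a second before choosing parents.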